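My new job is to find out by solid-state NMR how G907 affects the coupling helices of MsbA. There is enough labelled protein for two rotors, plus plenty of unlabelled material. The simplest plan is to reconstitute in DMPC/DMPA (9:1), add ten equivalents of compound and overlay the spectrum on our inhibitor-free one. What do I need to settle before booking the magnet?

First I need to know that the protein in the rotor will be inhibited. Ten equivalents lower ATPase activity in POPE/POPG (4:1), but DMPC/DMPA calls for around 300 to get a substantial effect. With my simple plan, an unchanged spectrum would tell me almost nothing about the helices.

So the unlabelled protein goes first. I'll put it into each mixture at 75 lipids per protein and measure ATP hydrolysis with solvent only and with 10, 100 and 300 equivalents, always after an hour at room temperature and at one assay temperature.

Could I just load 300 equivalents into the old lipids? I don't know whether that much would aggregate or disturb the bilayer, so I'd have to check both, and nothing ties me to those lipids.

Changing does cost me a new reference. The lysine fingerprint is similar in the two mixtures, but one nitrogen shift in coupling helix 1 differs slightly, and I could mistake that for a drug effect.

Both rotors will get POPE/POPG, one with solvent and one with ten equivalents, adjusted if the titration calls for it.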